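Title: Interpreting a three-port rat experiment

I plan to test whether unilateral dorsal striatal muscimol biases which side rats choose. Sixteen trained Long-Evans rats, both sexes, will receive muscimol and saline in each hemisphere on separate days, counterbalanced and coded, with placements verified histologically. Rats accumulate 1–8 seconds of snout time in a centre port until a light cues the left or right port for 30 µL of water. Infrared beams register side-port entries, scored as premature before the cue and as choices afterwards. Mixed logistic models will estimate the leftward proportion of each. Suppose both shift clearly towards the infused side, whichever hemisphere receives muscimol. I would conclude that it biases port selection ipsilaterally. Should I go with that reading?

The main thing to weigh is whether a beam break still represents port selection in a rat with one striatum inhibited. Unilateral muscimol can produce turning towards the infused side, so an animal leaving the centre might reach that port because its orienting or movement is skewed. That would undermine a claim about reward valuation or deliberation. Your claim, however, concerns which port the rat selects, and a turning tendency is one route by which that selection could become biased.

Poor detection of the opposite cue light is another possibility. It could explain a shift after the cue, but would not by itself explain a shift in premature entries, made before either side is indicated. Broader spatial neglect could affect both, although that would again be a mechanism for the bias.

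Because centre time accumulates, rats can leave, visit a side port and return, so they may make several entries per trial. Pooling those with cued responses could make repeated poking look like altered choice. You score the two separately and suppose that both shift, which answers that concern. Using proportions also means that a general fall in responding should not create a directional effect.

A fixed side preference, an uneven water supply or an insensitive beam would favour one side of the box, and would not reverse with the infused hemisphere. Saline in each hemisphere covers the infusion procedure, and counterbalancing covers order. Muscimol can spread beyond the verified cannula tip, but your conclusion concerns the effect of a dorsal striatal infusion without assigning it to a finer subregion.

Given the result you describe, I would go with your reading that unilateral dorsal striatal muscimol biases port selection ipsilaterally in this task. I am confident that the risk of an artefact is low, because the direction follows the infused hemisphere both before and after the cue.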